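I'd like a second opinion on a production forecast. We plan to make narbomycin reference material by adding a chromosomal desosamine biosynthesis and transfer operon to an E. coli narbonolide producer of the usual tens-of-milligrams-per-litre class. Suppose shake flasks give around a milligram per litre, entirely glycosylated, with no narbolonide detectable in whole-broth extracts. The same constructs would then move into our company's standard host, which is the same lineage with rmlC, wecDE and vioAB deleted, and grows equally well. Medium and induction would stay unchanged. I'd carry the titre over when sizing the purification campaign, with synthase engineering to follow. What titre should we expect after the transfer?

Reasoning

Does the absence of narbonolide prove that the synthase is limiting? At first it seems so. If sugar were scarce, unused aglycone should accumulate. But the parent makes tens of milligrams per litre, and one milligram of narbomycin contains only about 0.7 mg of aglycone. Over 90% of the expected polyketide is unaccounted for.

Where did it go? Whole-broth extraction makes retention in cells an unlikely explanation. The extra operon could burden the synthase, but a chromosomal copy seems a weak cause for such a large fall. Two other routes look plausible to me. The desosaminyl transferase accepts various sugars, so it could attach host sugars and make glycosides that a targeted assay misses. Or a poorly supplied sugar pathway could depress polyketide output indirectly. Neither requires free narbonolide to appear.

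Are the deletions neutral, then? Probably not. Desosamine is made from TDP-4-keto-6-deoxyglucose. RmlC, WecE and VioA all draw on that same intermediate, for rhamnose and amino sugar synthesis. Surface sugar pathways can plausibly handle tens of micromoles per litre of culture. One milligram of narbomycin is only two micromoles. The host could therefore be taking most of the supply. The deletions should both free that precursor and remove rival sugar donors. Equal growth tells me nothing about this competition.

How far could the titre rise? The parent's synthase capacity sets the rough ceiling, at tens of milligrams per litre. Recovering even a third of it would give about a tenfold gain.

I would expect on the order of 10 mg per litre, possibly a few tens. I am moderately confident of a substantial rise and less sure of its size, since the missing material is unexplained. Measure narbomycin in side by side flasks of both hosts before sizing the purification or starting synthase engineering.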